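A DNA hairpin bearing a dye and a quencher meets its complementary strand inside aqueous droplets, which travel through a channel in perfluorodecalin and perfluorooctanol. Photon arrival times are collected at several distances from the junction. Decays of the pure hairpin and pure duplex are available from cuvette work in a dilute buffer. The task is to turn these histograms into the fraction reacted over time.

Molecules emit independently, so their decays add. With product fraction α and references whose amplitudes each sum to one,

F = (1−α)F_start + αF_product.

This treats the hairpin as one species, which requires its conformers to interconvert much faster than they react.

Now suppose that droplets change the hairpin decay to F_start + D. The signal becomes

F = (1−α)F_start + αF_product + (1−α)D.

A fit using cuvette references has no term for D. Whatever part resembles F_product − F_start biases α, and the remainder may imitate an intermediate. We therefore need D to vanish.

In this carrier, D can be appreciable at low salt and disappears as salt rises. That behaviour is empirical, and its mechanism is unknown. Varying salt in a cuvette cannot reveal it, since D is zero there by definition.

Hence, begin with 150 mM NaCl in every aqueous inlet. That value may not suit every hairpin, so compare both pure species across formats and increase salt until they match. Only then fix the references, convolve the model with the instrument response, and fit α. Distance divided by measured droplet speed supplies the reaction time.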